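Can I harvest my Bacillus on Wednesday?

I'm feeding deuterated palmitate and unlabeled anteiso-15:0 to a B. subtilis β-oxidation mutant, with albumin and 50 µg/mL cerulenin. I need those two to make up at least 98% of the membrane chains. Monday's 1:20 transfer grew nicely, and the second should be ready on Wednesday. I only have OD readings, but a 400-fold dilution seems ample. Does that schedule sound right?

**Best answer:** Take a sample on Wednesday, but keep the culture going. Your 400-fold figure is a best case that holds only if the cells stopped making fatty acids the moment they met the drug. They can grow nicely while still carrying native chains.

Budget for five to eight transfers, each at an OD600 of 0.8–1.0. That covers adaptation as well as clearance, and it is only a thinly supported guide from heavy-water minimal medium, so check your own cells.

At every transfer, convert a pellet's fatty acids to methyl esters and run GC/MS. Watch the iso-branched species and anteiso-17:0, along with any unlabeled palmitate. Stop when native chains total less than your 2% limit, and confirm that on the harvest itself.

Also carry a tube with cerulenin but no fatty acids each time. If it turns cloudy, or the native peaks stop shrinking, make fresh inhibitor and titrate it again. A tube that stays clear cannot rule out a trickle of synthesis, so let the chromatograms set your harvest date.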